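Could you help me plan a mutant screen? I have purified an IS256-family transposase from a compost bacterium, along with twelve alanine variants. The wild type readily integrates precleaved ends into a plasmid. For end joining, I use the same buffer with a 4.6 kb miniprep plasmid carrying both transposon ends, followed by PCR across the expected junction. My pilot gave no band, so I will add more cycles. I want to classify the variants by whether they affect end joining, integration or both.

Hold off on classifying variants until the wild type gives a verified junction. Your miniprep donor is mostly supercoiled, and a copy-out/paste-in transposase can favor a supercoiled target for integration yet make detectable Figure-eight junctions only on linear donor. Extra cycles cannot amplify a junction that never formed, and healthy variants could all be scored as defective in joining.

1. Cut the donor once in the backbone before adding protein, leaving both ends and their flanks intact. Confirm the digest on a gel and purify the DNA.
2. Test wild type on this linear donor as your main condition, with an equal amount of supercoiled donor alongside. Do this before changing metals or temperature.
3. Include a linear donor with only one end, and a reaction with inactive enzyme or no protein.
4. Start with submicromolar protein, since a few micromolar may aggregate without DNA. Choose the incubation time from a time course.
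5. Stop the reactions, then linearize the supercoiled sample to guard against amplification bias. This late cut cannot replace step 1.
6. Amplify with primers facing outward through the ends. The expected length is the sum of both primer-to-end distances plus a spacer, perhaps 6–8 bp.
7. Clone the band and screen a few dozen colonies, since true junctions may be a minority. Match each spacer to the donor flanks. The end whose flank supplied it was the one attacked.
8. Run the variants on whichever donor works, keeping supercoiled target for the integration assay. For any preparation that gives no junction, check integration of precleaved end oligonucleotides containing the full subterminal binding site, at least about 25 bp.

Evidence for this topology preference is thin, and it may not apply to your enzyme. Endpoint bands also give no fold differences, so use quantitative PCR to grade partial defects. Comparing linear, relaxed circular and supercoiled donors that way will show whether relaxation or free DNA ends matter.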